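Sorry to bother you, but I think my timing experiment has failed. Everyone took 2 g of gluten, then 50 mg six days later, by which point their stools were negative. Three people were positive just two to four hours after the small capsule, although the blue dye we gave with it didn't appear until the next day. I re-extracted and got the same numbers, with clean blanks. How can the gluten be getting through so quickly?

It almost certainly isn't getting through that quickly. Stool passed at two to four hours was already in the colon when the capsule was swallowed, as your dye suggests. The repeat extractions make a bench error unlikely.

My best bet is the tail of the 2 g dose. Excretion can last a week or more and resume after several negative days, possibly because colonic contents mix unevenly, so those negatives didn't establish washout. That dose was forty times larger, so a small remnant can look just like a fresh 50 mg. Next most likely is accidental gluten in the preceding few days, particularly if the three shared a meal. Contamination during collection comes third, and is worth pursuing if the same hands dealt with capsules and pots, since extraction blanks wouldn't catch it.

The quickest check is to plot each person's concentrations stool by stool, marking the dye's arrival, then homogenise and re-extract their last two or three negatives. Values hovering around the cutoff, especially with infrequent bowel movements, favour carryover, but a spike after convincing negatives doesn't exclude it. Check their diaries and any urine saved from just before the capsule, as a positive there would suggest gluten eaten within roughly the previous day.

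For this dataset, report those samples as positive before the marker appeared, and don't count them as onset times. Unfortunately, the design can't isolate the 50 mg in anyone, because its expected window, roughly half a day to three days, overlaps the large dose's tail. Positives with or after the dye may well be new, but label them "indeterminate, possible carryover" and give detection rates counting them first as detected, then as undetected. Your first six days of 2 g data should be usable.

Next time, give the 50 mg first and wait about four days, or allow about two weeks after the large dose or a normal diet, a cautious guess since the tail's length is uncertain. Also require three consecutive negative stools, supply gluten-free meals, and collect baseline urine. Keep the dye, and if you can, add a period with 2 g followed by dye and placebo on the same schedule, to show how often positives turn up without a second dose.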